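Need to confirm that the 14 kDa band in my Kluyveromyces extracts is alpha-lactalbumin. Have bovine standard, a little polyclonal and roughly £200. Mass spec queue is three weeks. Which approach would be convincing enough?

A western with a matched negative strain and an antigen competition control should be convincing for routine purposes, and fits your budget. I'm assuming you are expressing the bovine protein and the antibody recognises it.

1. Run a reducing 15% or Tricine gel with your extract, an identically grown empty vector or parental extract, about 50 ng of standard, and each extract spiked with standard. The spikes reveal whether the extract itself shifts the band. Load the set twice.
2. Transfer to 0.2 µm membrane, check with Ponceau and cut it into the two sets. Block with fish gelatin. Milk contains alpha-lactalbumin and will soak up your antibody.
3. Split the diluted antibody in two, starting around 1:2,000 if you have no recommended dilution. Preincubate one portion for an hour with 10 to 20 µg/mL of standard and the other with buffer. Sealed bags need only 1 to 2 mL each.
4. Probe both halves and image them together.

You want a band that is absent from the negative strain, runs with the spiked standard and disappears with competition. The negative strain matters most, because competition can also remove cross-reacting bands. If you see an extra, slower band or smear, try Endo H or PNGase F, as yeast can glycosylate the protein.

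For evidence independent of the antibody, try a calcium shift. Alpha-lactalbumin changes mobility on native gels between calcium and EDTA conditions, so compare a few millimolar of each alongside the standard. With Coomassie, this works best on concentrated medium or partly purified material. If your construct has a secretion signal, check the medium anyway.

For publication or proof of correct processing, join the mass spec queue now and carry on working from the blot. An excised band will establish identity, while intact mass on purified protein is better for checking signal cleavage.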